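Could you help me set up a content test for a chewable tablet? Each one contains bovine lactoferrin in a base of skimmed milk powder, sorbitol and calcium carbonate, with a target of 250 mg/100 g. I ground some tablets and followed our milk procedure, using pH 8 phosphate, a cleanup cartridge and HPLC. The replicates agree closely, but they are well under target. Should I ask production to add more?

Hold off until you know how much your assay loses. Your tablets contain calcium, which can inhibit lactoferrin binding to the heparin used for cleanup, and protein may also stay with the solids. Either loss could be perfectly repeatable.

Add a known amount of lactoferrin to ground tablet, and extract spiked and unspiked portions twice in warm phosphate. Divide the difference between their results by the addition. If at least 90% returns, keep that procedure. Plain pH 8 buffer serves many dairy foods, though it gives sharply conflicting results between labs for partially hydrolysed formula, with no tested explanation.

If less returns, make fresh phosphate containing 2 M urea to loosen matrix interactions, 80 mM NaCl to limit nonspecific binding, 4 mM EDTA to sequester metals and 0.16% Tween 20. Include everything, as the mixture does best and heparin tolerates the urea. Set the pH to 6.0 last, because performance drops at 7 and 8. For any version under 100 mg/100 g, consider extracting two or three times.

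The recipe comes from one group's dairy work, so prove it with tablet spikes before advising production.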